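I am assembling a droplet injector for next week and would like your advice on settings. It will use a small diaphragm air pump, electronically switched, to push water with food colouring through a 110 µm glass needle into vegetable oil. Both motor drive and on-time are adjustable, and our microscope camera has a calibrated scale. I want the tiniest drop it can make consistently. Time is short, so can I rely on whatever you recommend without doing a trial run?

Most people would begin by turning the motor down. That roughly doubles the smallest repeatable drop, because lower pressure needs longer pulses for stable ejection. With watery liquid and your size of needle, maximum pressure and a pulse of 10 ms or less give the minimum, about 25 nL.

You can rely on full drive and 10 ms as your starting point, and on the geometry for sizing round drops. You also need not know the cause, which remains unsettled. You cannot take the exact volume or shortest usable pulse on trust. The figures, and the advantage of maximum pressure, are established for one pump design with a tip very close to yours. A short calibration is therefore necessary.

1. Set full drive and 10 ms on the electronic timer, and eject replicate drops into the oil.
2. Photograph them with the scale. Use V = πd³/6, leaving out broken or misshapen drops, for which it does not hold. A 25 nL drop measures 363 µm across.
3. Without altering the drive, shorten and lengthen the pulse until you know both limits of stable ejection. Too brief a pulse is unstable whatever the pressure. Long pulses at full drive may be unstable too, but the evidence is thin, so look for yourself.
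4. Do the same at reduced drive, allowing the longer pulses it needs. Compare the smallest stable drop at each pressure, along with its scatter. A standard deviation around 15% of the volume is normal, and lowering the pressure will not reduce it.
5. Fit volume against on-time over the stable range, and test your selected setting on a fresh set of drops. Redo the calibration if you change needle, liquid or pressure.

If full drive makes the smaller stable drop, as expected, run at its shortest stable pulse. Otherwise, use the setting that reaches your volume with less scatter.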